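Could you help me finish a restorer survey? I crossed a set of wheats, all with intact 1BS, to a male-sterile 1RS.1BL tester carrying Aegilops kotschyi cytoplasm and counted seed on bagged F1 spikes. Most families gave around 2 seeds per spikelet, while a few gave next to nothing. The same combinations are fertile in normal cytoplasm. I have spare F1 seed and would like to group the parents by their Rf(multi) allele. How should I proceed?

Most people would start by ranking the F1s and labeling the bottom parents weak or nonrestoring. That can discard good restorers, because near-sterility in the F1 can disappear in the first backcross with no change in gene dose. Your normal-cytoplasm crosses show that the failure involves the cytoplasm, but they cannot locate it on 1BS.

Classify the doubtful parents one generation later.

1. Sow the spare seed and use those F1s as females with the 1RS.1BL maintainer. Avoid an F2, where poor transmission of nonrestoring pollen distorts the ratio.
2. Use markers or banding to retain the 1B + 1RS.1BL progeny, about half of the total.
3. Bag their heads and count seeds per spikelet, growing a single-dose restorer, the sterile tester and wheat-cytoplasm controls alongside.
4. Credit the parent with a functional allele if its progeny approach the single-dose restorer, normally about 2.

Recovery is the likeliest result, though the evidence is limited and the cause unknown. Reserve "nonrestoring" for families that stay sterile through further backcrosses and with another tester.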